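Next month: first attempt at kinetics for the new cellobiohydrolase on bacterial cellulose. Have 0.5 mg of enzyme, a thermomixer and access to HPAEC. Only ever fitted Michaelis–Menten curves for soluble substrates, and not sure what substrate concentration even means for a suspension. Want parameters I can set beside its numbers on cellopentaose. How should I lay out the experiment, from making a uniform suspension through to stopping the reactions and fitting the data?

I'd run two series, one varying cellulose at low enzyme and one varying enzyme at low cellulose. Substrate concentration is simply dry mass in g/l, and the second series lets me convert that into moles of attack sites. At roughly 50 kDa, 0.5 mg is about 10 nmol, which is enough for both.

First I'll wash the cellulose, blend it until it pipettes evenly through a wide-bore tip, and dry triplicate aliquots to get its concentration. The stock itself stays wet and is stirred while dispensing. Reactions will be 250 µl in low-binding tubes at 1,000 rpm, using the same buffer and temperature as for cellopentaose, with 0.1 mg/ml BSA in both assays.

A pilot at 2, 5, 10, 20 and 40 minutes comes first. Cellobiohydrolases often show a burst and then slow down, so I want one fixed, near-linear window with under 1 to 2% conversion. Then I'll run eight loads from 0.1 to 5 g/l at 50 nM enzyme, and eight enzyme concentrations from 0.02 to 2 µM at 0.2 g/l. In triplicate, that takes about 0.2 mg.

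To stop reactions, I'll add an equal volume of 0.2 M NaOH, spin cold and run the supernatants promptly, since sugars degrade in alkali. HPAEC needs glucose, cellobiose and cellotriose standards treated the same way, plus no-enzyme and zero-time blanks.

Fitting the first series to Michaelis–Menten gives an apparent kcat and a Km in g/l. The same equation with enzyme as the variable gives the inverse Vmax. Dividing that, per gram of cellulose, by the apparent kcat estimates sites per gram, and multiplying by Km gives a molar Km. If either curve fails to saturate, I'll report only its initial slope.

Beside cellopentaose, kcat compares most directly, provided both count bonds cleaved. The molar Km and kcat/Km need labelling as apparent, since they depend on the cellulose preparation and time window.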